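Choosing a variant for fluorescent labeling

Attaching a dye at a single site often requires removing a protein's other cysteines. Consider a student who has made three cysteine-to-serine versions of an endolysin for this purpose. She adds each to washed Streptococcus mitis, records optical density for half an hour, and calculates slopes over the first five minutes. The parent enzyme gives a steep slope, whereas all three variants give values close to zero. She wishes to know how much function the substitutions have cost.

Her slopes cannot answer this, because lysis curves often have a shoulder before they fall. Mutation can stretch that shoulder past an hour while leaving eventual killing nearly intact.

She should follow equal concentrations of all four proteins for three hours or more, until the curves flatten at the bottom. Long delays are not universal and this duration is only loosely established, so her slowest variant should set the length of later runs. Enzyme-free wells measure background decay, and parallel wells containing 10 mM dithiothreitol reveal any dependence on reductant.

Each completed curve is corrected for background and fitted to

OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)],

which descends from A1 to A2 around time t0 with width τ. Two results belong beside the parent's values. The lag, t0 − 2τ, tells her when lysis gets going, and the maximal rate, (A1 − A2)/(4τ), tells her how fast it then proceeds. Survivors should be counted against untreated cells at both one and three hours, since the later count alone would conceal a delay.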